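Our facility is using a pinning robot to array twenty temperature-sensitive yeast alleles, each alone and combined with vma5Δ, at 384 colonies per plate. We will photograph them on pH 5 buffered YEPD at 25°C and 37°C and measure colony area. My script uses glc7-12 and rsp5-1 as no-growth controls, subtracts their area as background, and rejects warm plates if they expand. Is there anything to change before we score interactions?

Replace those controls. Both glc7-12 and rsp5-1 grow at 37°C on YEPD buffered to pH 5, because the medium suppresses their temperature sensitivity. Your script would reject good plates, and the subtraction would erase real growth that you need for scoring.

1. Pin wild type and all twenty single mutants on buffered and unbuffered YEPD, and incubate copies at each temperature. Among strains that grow at 25°C, call an allele suppressed if it grows at 37°C only with buffer. If it grows on both warm plates, investigate its identity and the incubator. The existing evidence is qualitative and covers just your two control alleles, so let this run decide for the rest. Do not exempt genes that seem unrelated to pH.

2. Monitor temperature with glc7-12 and rsp5-1 on an unbuffered plate in each stack. Take background from images made just after pinning.

3. Arrange wild type, vma5Δ, each conditional mutant and its double mutant on the same pH 5 plate. Use independent spores recovered at 25°C, scatter the replicates, and fill the border with colonies you will not score. Check that the vma5Δ strains grow poorly on a pH 7.5 copy.

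4. Divide each corrected area by the wild-type value on that plate to estimate fitness. Calculate the score as double-mutant fitness minus the product of the single-mutant fitnesses. For glc7-12 and rsp5-1 at 37°C, expect clear single-mutant colonies, tiny double-mutant colonies and negative scores. Use measured values, since the singles may not reach wild-type size.

5. Mark an allele as unscorable at 37°C if its single mutant fails at pH 5. No further defect could be detected there.

6. Follow up hits with a direct assay of protein function, shifting vma5Δ alongside the double mutant. A colony shows that cells can divide, but some activities of the mutant protein may still be missing.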